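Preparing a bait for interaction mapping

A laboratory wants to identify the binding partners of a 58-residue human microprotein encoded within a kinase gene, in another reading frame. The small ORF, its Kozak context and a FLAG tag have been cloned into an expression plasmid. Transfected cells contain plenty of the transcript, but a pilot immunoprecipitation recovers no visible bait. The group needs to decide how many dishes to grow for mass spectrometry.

Fix expression before scaling up. Ribosomes can scan past an internal ORF's start when native upstream sequence is missing, and that sequence can help more than its AUGs hinder. Build two further plasmids, one restoring everything from the transcript's 5′ end and another with that leader's AUGs mutated. Compare protein and mRNA from all three in transfected cells, then size the pulldown around the best producer. Screen by DNA transfection, since the benefit can shrink with mRNA and reverse in extracts. Evidence for this effect is narrow, so let your pilot decide.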